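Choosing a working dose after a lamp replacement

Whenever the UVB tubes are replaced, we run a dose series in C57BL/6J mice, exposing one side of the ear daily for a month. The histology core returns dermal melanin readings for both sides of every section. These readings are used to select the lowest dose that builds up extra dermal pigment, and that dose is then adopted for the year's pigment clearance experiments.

1. Process matched shams with every series. The unlit dermis can lose pigment as the lit dermis gains it, so comparing sides can approve a dose that adds nothing overall.
2. Express each mouse's dermal melanin as area per millimeter of ear, because this allows the sides to be summed.
3. Divide the lit, unlit and summed group means by their sham equivalents, with confidence intervals. The unlit loss lacks independent confirmation, so check it at every dose.
4. Choose the lowest dose that clearly raises the sum. If none does, buildup has not been shown.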